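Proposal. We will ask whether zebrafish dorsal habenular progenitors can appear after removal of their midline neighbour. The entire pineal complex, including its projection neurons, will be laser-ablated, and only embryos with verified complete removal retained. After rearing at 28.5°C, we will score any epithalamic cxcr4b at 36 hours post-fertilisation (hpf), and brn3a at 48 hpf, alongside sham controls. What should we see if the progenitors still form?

Review. Accepting any stained cell in a region is risky wherever a second population shares the marker and can stand in for the first. For cxcr4b, that population is the pineal projection neurons. They produce most of the paired signal at 28 hpf and can conceal habenular loss, which is why intact embryos are scored at about 36 hpf with the pineal excluded.

That confusion requires pineal neurons to be present, and your ablated embryos will have none. Score them as proposed. If progenitors still form, expect cxcr4b beside the ablation site at 36 hpf, followed by habenular brn3a at 48 hpf if they go on to make neurons.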